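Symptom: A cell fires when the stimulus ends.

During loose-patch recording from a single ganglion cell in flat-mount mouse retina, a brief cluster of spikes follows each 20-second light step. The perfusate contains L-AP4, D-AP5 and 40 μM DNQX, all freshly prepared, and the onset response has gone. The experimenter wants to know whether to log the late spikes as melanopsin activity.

Likely cause: These drugs can leave OFF transmission partly intact. The cell hyperpolarizes during illumination, which loose patch cannot show directly, and bursts when excitation returns. Pooled spike recordings may reveal nothing.

Remedy: Block GluK1 kainate receptors with 1 μM ACET before assigning anything to melanopsin. Leak-driven bursts should largely disappear, while slowly building melanopsin firing should remain.

Check: The problem is not seen in every laboratory. Confirm it by recording whole-cell voltage through long steps before and after ACET, and exclude slow wash-in by keeping other cells equally long in the original perfusate.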